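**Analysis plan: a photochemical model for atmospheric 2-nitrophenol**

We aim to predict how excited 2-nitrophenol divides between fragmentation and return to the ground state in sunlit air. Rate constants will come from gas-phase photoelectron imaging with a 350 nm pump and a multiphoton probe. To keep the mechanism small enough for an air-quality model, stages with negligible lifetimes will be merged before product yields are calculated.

No stage will be merged solely because it leaves no photoelectron signal. Multiphoton probing can miss a picosecond step in 2-nitrophenol, and deleting a state where pathways compete could distort the predicted yields.

To check at our wavelength, we will first collect broadband transient absorption with the same 350 nm pump, in hexane and in isopropanol. These spectra will inform the mechanism's structure, but their lifetimes will not serve as atmospheric rate constants.

Absent any additional component, rapid decay will remain an acceptable assumption. Shifting or narrowing bands will first be modeled as cooling. An additional decay with a matching rise and constant band shapes will favor an intermediate, whose ionization channels we will then calculate.

Only if those channels exceed our probe's energy will we seek extreme ultraviolet measurements at high binding energies. Such probing does reveal picosecond dynamics in this molecule, though that doesn't guarantee recovery of our particular step.

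Any supported intermediate will stay in the model, with yields reported across a range of assumed lifetimes.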